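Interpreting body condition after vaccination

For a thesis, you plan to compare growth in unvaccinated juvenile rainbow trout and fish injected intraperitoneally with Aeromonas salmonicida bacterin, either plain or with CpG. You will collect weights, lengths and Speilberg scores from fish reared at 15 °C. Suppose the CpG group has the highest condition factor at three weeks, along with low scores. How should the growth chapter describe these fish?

Check for abdominal distension and fluid before describing them as thriving. Most trout given this bacterin with CpG are distended with fluid at about three weeks. The distension comes with a higher condition factor, probably because of the fluid's weight. Low Speilberg scores offer no reassurance on this point, as the scale mostly reflects adhesions and ignores fluid. It also overlooks the single pigment spots that are common at this stage after plain bacterin.

Note whether each fish is distended when you weigh it. In those killed for examination, record any fluid on opening, assign the Speilberg score, and rate pigment and adhesions apart, from 0 for none to 3 for extensive. Use a blinded examiner, and add buffer-injected fish alongside your uninjected controls. More pigment or fluid than in the buffer group, with similarly low scores, reveals a reaction that the scale has missed.

Repeat everything at ten weeks, when the distension has subsided. In the chapter, present weight, length and condition factor beside the fluid findings, and describe swollen fish as reacting to the vaccine.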